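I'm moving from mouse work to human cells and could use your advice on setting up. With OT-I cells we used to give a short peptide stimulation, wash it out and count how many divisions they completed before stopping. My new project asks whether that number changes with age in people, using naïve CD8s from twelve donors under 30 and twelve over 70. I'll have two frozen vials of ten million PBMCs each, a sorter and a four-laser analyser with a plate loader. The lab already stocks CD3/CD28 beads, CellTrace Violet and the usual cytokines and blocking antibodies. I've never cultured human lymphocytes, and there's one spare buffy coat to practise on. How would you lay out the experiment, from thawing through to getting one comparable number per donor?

I'd keep your pulse and withdrawal design, and compare the plateau in mean division number. Use the buffy coat to rehearse from frozen and fix the timings, saving aliquots as a reference for every run.

Thaw one vial per donor into warm medium with DNase and rest overnight, keeping the second as backup. Balance ages within each batch. Label with 2.5 to 5 µM CellTrace Violet, then sort live CD8+ CD45RA+ CCR7+ CD27+ CD95-negative cells. Older donors may yield only 10,000 to 50,000, so practise at that scale.

Plate 2,000 to 5,000 cells per round-bottom well, identical across donors, in RPMI with 10% FCS, 100 U/mL IL-2 and one bead per cell. Human cells start slowly, so stimulate for 42 hours, then remove beads magnetically and wash twice. Reculture with anti-IL-2 (MQ1-17H12, 5 µg/mL) and anti-CD25 (basiliximab, 1 µg/mL), because their own IL-2 can extend division. Add 31.6 U/mL IL-2 too, since blockade alone loses the cells you need for the plateau. This exceeds the antibodies' neutralising capacity, but with CD25 blocked it supports survival without prolonging division.

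That balance may shift with your antibodies, so rehearse against antibodies-only wells. Late survival should improve while mean division matches wherever both have enough cells. If division rises, lower the IL-2. If survival is still poor, try 1 ng/mL IL-7 throughout, with the same check. Spare donor cells can go into antibodies-only, plain medium and unblocked 100 U/mL IL-2 arms.

Harvest at bead removal, then daily from days three to seven with counting beads and viability dye, including an unstimulated well to mark generation zero. When cells are short, sacrifice replicates before time points.

Divide each generation's count by two to the power of its division number, and calculate the mean division from those weights. Report each donor's plateau under blockade plus IL-2, or use the peak for everyone if death pulls late values down.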